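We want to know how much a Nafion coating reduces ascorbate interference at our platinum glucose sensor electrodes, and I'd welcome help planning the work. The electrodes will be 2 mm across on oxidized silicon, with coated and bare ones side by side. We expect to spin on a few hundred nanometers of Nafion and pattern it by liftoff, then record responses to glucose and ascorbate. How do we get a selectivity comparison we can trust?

Your comparison depends on complete pads, because a tear lets ascorbate reach bare platinum, while stray Nafion compromises the controls. So define the openings in 15–20 µm of AZ 4620. Ordinary 1–2 µm resist seems tall enough, but going much thicker helps Nafion pattern and lift off properly. This is working knowledge without controlled evidence behind it, so examine the chips before taking data.

Try Nafion diluted to 0.83% with 2-propanol, a 3–10 second spin at 750–1000 rpm, and a 120 °C cure for 20 minutes. Expect about 60–420 nm. Check that the resist is intact after coating, then confirm the thickness, full coverage, attachment and clean gaps after liftoff.

On chips that pass, measure glucose and ascorbate sensitivities in the same buffer at the same potential. Compare the ascorbate-to-glucose ratio between coated and bare electrodes, since the film can lower both signals.

If thick resist would mean extensive development or losing resolution you need, compare about 2, 7 and 15–20 µm on test pieces first, and take a thinner layer if its pads are equally good. Otherwise, build the sensors using 15–20 µm.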